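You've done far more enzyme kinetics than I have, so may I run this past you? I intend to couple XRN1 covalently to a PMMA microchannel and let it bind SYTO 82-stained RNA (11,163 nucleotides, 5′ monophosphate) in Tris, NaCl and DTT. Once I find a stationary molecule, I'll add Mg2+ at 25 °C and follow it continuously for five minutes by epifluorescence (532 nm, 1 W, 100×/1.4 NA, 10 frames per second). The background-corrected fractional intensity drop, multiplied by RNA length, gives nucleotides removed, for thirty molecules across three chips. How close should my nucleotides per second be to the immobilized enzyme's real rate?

Your signal counts dye molecules that are still bound and still fluorescent, so a bleached dye looks just like one released by XRN1. The question is which process is faster. At a few to a few tens of nucleotides per second, your RNA would take roughly five minutes to an hour to digest.

Now for the light. Even if only a tenth of that watt reaches a field 100 µm across, you have roughly 1 kW/cm². Ordinary organic dyes typically bleach in seconds to tens of seconds at that intensity, and you're exposing them for 300 seconds without an oxygen scavenger. Exchange with free SYTO 82 could replenish some signal, but you can't assume it keeps up, especially after flowing in fresh buffer. Background subtraction won't restore the loss either.

So I wouldn't expect your rate to be close. It will probably be too high, possibly severalfold, and may mostly measure bleaching. A completely undigested molecule that faded by half would score about 19 nucleotides per second. All thirty molecules share that bias, so agreement between chips won't reveal it.

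I'd cut the power sharply and take short, shuttered exposures every five to ten seconds. Then measure fading under identical imaging without Mg2+, and ideally with catalytically inactive XRN1 plus Mg2+, since magnesium can itself alter dye binding. Once that control fades only slightly, divide your traces by it and calculate the rate from the remaining decline.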